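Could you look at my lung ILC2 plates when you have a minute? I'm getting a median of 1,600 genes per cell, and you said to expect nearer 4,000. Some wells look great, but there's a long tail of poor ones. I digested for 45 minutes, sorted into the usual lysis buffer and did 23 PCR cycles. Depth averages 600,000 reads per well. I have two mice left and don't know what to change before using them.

From those numbers, I'd first suspect cells damaged during digestion or while waiting for the sort. The great wells suggest the chemistry works, 600,000 reads is enough, and 23 cycles is reasonable for ILC2s.

Before using a mouse, compare good and poor wells. High mitochondrial fractions or worsening quality with sort order point to damage. Row or edge patterns and nearly empty wells suggest cells missing the buffer. Short cDNA on stored traces means degradation, from either dying cells or tired lysis buffer.

I'd shorten the digest to 30 minutes, dissociate gently, then keep everything cold and sort promptly with a tight viability gate and index recording. Make fresh lysis buffer with new RNase inhibitor, check alignment at the plate corners, and spin and freeze each plate immediately.

Rehearse with lung lymphocytes from a surplus mouse, comparing 30 and 45 minutes, and include no-cell wells and 10 pg control RNA. Poor RNA controls implicate reagents or handling, while good ones point back to the cells or sort. Then use your two mice on separate days, checking cDNA in between. If the tail persists, sort extra wells and sequence only those with good cDNA. Resting ILC2s contain little RNA, so 4,000 may have been optimistic, and I'd be happy with a consistent 3,000.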